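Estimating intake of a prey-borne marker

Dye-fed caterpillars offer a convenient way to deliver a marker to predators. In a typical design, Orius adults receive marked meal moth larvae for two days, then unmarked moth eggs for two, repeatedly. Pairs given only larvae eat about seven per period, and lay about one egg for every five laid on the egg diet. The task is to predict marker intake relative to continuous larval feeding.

The fivefold gap in fecundity is the telling detail. With eggs so superior, bugs can apparently live off them through the intervening days, taking few larvae even when offered nothing else. Assuming half the intake for half the time therefore overshoots. Multiply the fraction of time on larvae by relative appetite, provisionally 0.3. Expect about two larvae per larval period and 15% of the continuous marker intake, provided carcasses are drained equally. Evidence for this factor is limited, so confirm it from survivor counts across several cycles, corrected with predator-free dishes.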